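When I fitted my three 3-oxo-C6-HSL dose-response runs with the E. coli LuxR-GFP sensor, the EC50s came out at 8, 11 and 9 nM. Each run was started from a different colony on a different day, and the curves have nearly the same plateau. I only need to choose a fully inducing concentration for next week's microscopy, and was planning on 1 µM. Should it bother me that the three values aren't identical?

No, 8, 11 and 9 nM is very good agreement for different colonies on different days, where even a twofold spread would be ordinary. Go ahead with 1 µM. It is about 100 times your EC50, which gives roughly 99% of the maximum response with a Hill slope of 1, and more if the curve is steeper.

For the microscopy:

- Dilute a 1 mM DMSO stock 1:1,000 on the day, and give the uninduced control the same 0.1% DMSO.
- Keep the medium, temperature, starting density and induction time as they were for the curves, so GFP has the same time to accumulate and mature.
- Include 1 µM inducer in the agarose pad or imaging medium for a time lapse, since it diffuses out of cells quickly. A quick snapshot doesn't need this.
- Set the exposure on the induced cells first, leaving room below detector saturation, and use those settings for every sample.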